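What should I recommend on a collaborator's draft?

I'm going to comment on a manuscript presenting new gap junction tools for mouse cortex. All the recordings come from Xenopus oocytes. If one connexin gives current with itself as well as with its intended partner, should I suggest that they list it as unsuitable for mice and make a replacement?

Ask for mammalian data first. An oocyte self-coupler can show no detectable self-coupling in mammalian cells, though support for this comes from a lone variant.

Have them measure self-docking in HEK293FT cells at several expression levels, including and exceeding what cortex will need. They should show membrane localization, run wild-type, partner and incompatible controls, and confirm negatives by dual patch clamp in Cx43/Cx45 knockouts.

For now, suggest the wording "self-couples in oocytes". Recommend a replacement if it also self-couples in mammalian cells at the required level.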